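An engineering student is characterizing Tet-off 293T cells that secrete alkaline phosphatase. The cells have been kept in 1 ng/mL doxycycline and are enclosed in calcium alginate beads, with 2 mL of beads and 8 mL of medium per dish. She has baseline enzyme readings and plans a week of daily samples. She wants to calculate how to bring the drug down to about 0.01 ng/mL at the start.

Each day's signal comes from the cells remaining in the dish and depends on how fully repression has lifted. A wash can affect both.

On bare plastic, 293T cells hold on weakly, so rinsing can cost cells and later output. Drained monolayers also retain so little liquid that refeeding alone adequately dilutes 1 ng/mL. Here the gel holds the cells, leaving no exposed layer to dislodge, and ordinary washing is appropriate.

To derive the number of washes, treat the beads as retained liquid of volume v. They carry an amount of drug Cv into fresh volume V, giving a concentration of Cv/(v + V) at equilibrium. After n exchanges:

Cₙ = C₀ × [v/(v + V)]ⁿ.

With v = 2 mL and V = 8 mL, each exchange leaves one fifth. Three leave 0.008 ng/mL, neglecting binding.

She should therefore wash twice with 8 mL of warm, drug-free medium, allowing equilibration each time, and then add the final 8 mL. Calcium-containing medium is preferable to PBS, which weakens alginate.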